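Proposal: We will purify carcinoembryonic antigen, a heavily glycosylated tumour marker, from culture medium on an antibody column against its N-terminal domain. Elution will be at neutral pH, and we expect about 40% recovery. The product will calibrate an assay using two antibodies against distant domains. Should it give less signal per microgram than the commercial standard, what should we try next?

Review: Acid damage would be the customary suspect, but your elution is neutral. I am more interested in the 60% left behind. When whatever decides recovery also tracks the property being measured, the recovered portion misrepresents the whole. Cultured pieces of intestine, for instance, shed their villi into the medium, and harvesting only the pieces can miss a gene response carried entirely by the villi.

Your flow-through might likewise hold the molecules that the assay antibodies bind best. The calibrator would then read weakly, and samples measured against it would read high.

Antibody purification can change binding at remote epitopes without visibly harming the protein, probably by selecting among glycosylated forms. One HIV-1 Env trimer, captured by its apex, looks native yet binds less CD4-site antibody than it does after other purifications. For your antigen this is only a suspicion. Divide one harvest between the present column and a less selective one, polish both identically, and test each assay antibody at matched amounts of captured antigen. If binding differs, compare glycans site by site and adopt the column that retains both assay epitopes.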